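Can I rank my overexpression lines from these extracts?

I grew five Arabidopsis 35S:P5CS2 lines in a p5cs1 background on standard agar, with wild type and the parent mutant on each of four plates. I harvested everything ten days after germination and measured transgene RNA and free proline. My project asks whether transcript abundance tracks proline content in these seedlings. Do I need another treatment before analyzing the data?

Your harvest at ten days puts the whole experiment before flowering, so you can analyze what you have. The known difficulty with 35S-driven P5CS comes later, when lines that expressed well as young plants can lose expression and proline around flowering. People who need proline in flowers can then water with 100 mM NaCl twice a week and verify recovery. You measured RNA and proline at the very stage you care about, and salt would only complicate matters by changing native proline metabolism.

Convert assay readings using a proline standard curve and divide by fresh weight. Normalize transgene RNA to stable reference genes. Treat each plate's pool of a genotype as one biological replicate, averaging any repeated readings of the same extract. Compare each line with the parent mutant, including plate as a block, and show wild type for reference.

Then plot mean proline against mean transcript abundance, with uncertainty on both. With five lines, describe the trend cautiously, and keep your ranking specific to seedlings.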